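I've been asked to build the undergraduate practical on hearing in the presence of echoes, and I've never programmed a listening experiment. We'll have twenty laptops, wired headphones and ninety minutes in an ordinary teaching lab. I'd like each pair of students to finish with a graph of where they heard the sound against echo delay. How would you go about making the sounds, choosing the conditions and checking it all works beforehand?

I'd make stereo WAV files in Python with NumPy and soundfile, so students need only a player and spreadsheet.

- At 48 kHz, make a 0.1 ms click reaching one ear 14 samples early. Add an equal echo favoring the other ear, keeping peaks below clipping.
- Use delays of 0, 0.5, 1, 2, 4, 8 and 16 ms, with each side leading five times. Shuffle and number the 70 files, keeping a key.
- Have students rate position from -5 to +5 and report one sound or two. Supply a spreadsheet plotting mean position against delay for each leading side.

Allow twenty minutes per listener. Pilot with two colleagues, expecting a central image at zero, lead dominance at 1 to 4 ms and splitting around 5 to 10 ms. On every laptop, disable mono and spatial audio, check left and right, and set a comfortable volume.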